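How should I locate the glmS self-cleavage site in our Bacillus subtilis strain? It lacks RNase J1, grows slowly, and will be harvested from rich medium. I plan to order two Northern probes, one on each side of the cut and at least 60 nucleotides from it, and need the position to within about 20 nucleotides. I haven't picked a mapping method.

Best answer. The usual fear is losing the downstream fragment to decay, but removing J1 stabilizes it.

The routine method, ligating an adapter to 5′-monophosphates, sees only one kind of end, and selective detection can overlook real material. Vesicles from mouse B cells, for instance, can fail a blot for one surface marker while passing for another, for unknown reasons.

Here the ribozyme's hydroxyl end will indeed be missed. In your strain, an unidentified activity removes two nucleotides and leaves a monophosphate, so reads start at the third nucleotide after the cut. That would spoil a single-nucleotide assignment, but it is a tenth of your tolerance and cannot put either probe on the wrong side.

Use ordinary ligation-based 5′ RACE. Ligate, reverse transcribe from within glmS, amplify, sequence the adapter junction, and place your probes on either side as planned.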